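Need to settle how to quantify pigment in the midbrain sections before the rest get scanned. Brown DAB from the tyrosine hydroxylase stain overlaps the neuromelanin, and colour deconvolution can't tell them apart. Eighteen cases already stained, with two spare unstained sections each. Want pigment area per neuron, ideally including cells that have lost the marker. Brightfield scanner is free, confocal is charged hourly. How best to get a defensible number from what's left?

I'd measure the pigment on one spare section per case, with no DAB, using the free brightfield scanner. Neuromelanin is visible unstained, and the two browns are too similar for deconvolution to be defensible. Hold off on DAB for any remaining cases.

Dewax if needed, coverslip in aqueous mountant and scan unstained. Then remove the coverslip, stain that same section for tyrosine hydroxylase (TH) with a red alkaline phosphatase chromogen and light haematoxylin, and rescan. Register the images, taking the pigment mask from the first and the cell outlines and TH status from the second. Avoid any melanin bleaching step, try the sequence on nonessential tissue first, and keep the second spare in reserve.

Scan at 40x with fixed settings. In QuPath or similar, set one optical density threshold on a few cases, then lock it and analyse blind within a consistently defined nigral region at matched levels. Include neuronal profiles with a visible nucleus, whether TH positive or negative, and score extracellular pigment and pigment in small phagocytic cells separately. Call a cell indeterminate if pigment leaves too little cytoplasm to judge TH.

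Report pigment area per neuronal profile and as a fraction of soma area, since shrinkage can change one without the other. Aim for around 100 neurons per case, or all eligible ones in depleted cases, and treat the case as the statistical unit. Have a second person repeat a subset. The existing DAB slides remain useful for anatomy, but keep their pigment values out of the analysis.

If registration or restaining proves troublesome, use a light cresyl violet stain on the reserve section. That still includes neurons that have lost TH, though it can't identify which they are. Confocal is only worth paying for if you need several markers per cell. For future cases, scanning before staining gives you the pigment measurement without using another section.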